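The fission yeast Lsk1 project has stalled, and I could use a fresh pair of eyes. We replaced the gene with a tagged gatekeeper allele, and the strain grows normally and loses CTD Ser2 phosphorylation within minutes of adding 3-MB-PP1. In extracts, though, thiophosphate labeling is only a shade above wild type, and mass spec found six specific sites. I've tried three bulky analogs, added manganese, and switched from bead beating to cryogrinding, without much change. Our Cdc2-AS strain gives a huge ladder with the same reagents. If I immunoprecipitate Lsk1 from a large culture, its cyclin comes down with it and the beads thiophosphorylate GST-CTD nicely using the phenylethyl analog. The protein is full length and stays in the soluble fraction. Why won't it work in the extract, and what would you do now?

My best bet is that Lsk1 works, but is too scarce in the extract, so I'd supply more. An allele can respond well to inhibitor yet label too weakly for mapping. Cdc2 has hundreds of substrates, so it's a misleading benchmark for a kinase whose main known target is Rpb1. The CTD is also easy to miss, since its repeats lack trypsin sites and Rpb1 transfers poorly. Alternatively, the extract's ATP outcompetes the analog, the sites are already occupied, or something inhibits the kinase.

To separate these, assay your Lsk1 beads on GST-CTD in buffer, crude extract and desalted extract, using the phenylethyl analog. Activity in all three points to scarce kinase or available substrate. Rescue by desalting implicates ATP or another small molecule, so desalt routinely. Inhibition in both extracts suggests a protein inhibitor or analog consumption, which calls for fractionation. Alongside, immunoprecipitate Rpb1 from labeled mutant and wild-type extracts and blot for thiophosphate.

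For the next screen, express extra tagged Lsk1-AS in your gatekeeper strain, or add plenty of purified Lsk1-AS complex to the reaction. Confirm that the extra kinase brings down its cyclin, which it needs for activity, and strengthens the thiophosphate blot. Make a nuclear or solubilized chromatin fraction, and check that Rpb1 hasn't been lost in the clearing spin. If labeling stays weak, treating cells with 3-MB-PP1 for 15 minutes may help by vacating sites, but desalt thoroughly to remove inhibitor.

If Rpb1 labels well and little else does even with extra kinase, stop optimizing. The true list may simply be short. Either way, follow with phosphoproteomics after five to ten minutes of inhibitor, with treated wild type as the control, and see whether your six sites and any new ones fall. Use your original strain, since excess kinase can label nonphysiological targets.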